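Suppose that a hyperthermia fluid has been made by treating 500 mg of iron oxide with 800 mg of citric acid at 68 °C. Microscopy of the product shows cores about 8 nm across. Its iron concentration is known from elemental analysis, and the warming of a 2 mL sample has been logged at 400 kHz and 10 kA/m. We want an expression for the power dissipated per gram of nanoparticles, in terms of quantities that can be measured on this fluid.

Etching by warm acid divides the iron into two pools, often of similar size. With magnetic oxide at concentration c, and iron in complexes and ultrasmall fragments at concentration u, elemental analysis returns

total iron = 0.70c + u.

Only the first pool heats appreciably, so a heated volume V produces P = SLP × cV. Normalizing to total iron therefore multiplies the true power per gram of magnetic iron by F = 0.70c/(0.70c + u).

To isolate c, note that cores saturate in strong fields while the second pool responds linearly. For a sealed aliquot of volume v, frozen at 250 K and measured up to 5 T, the background-subtracted high-field moment is

m = σcv + kH.

A straight-line fit thus has intercept m₀ = σcv. Substituting c = m₀/(σv) gives

SLP = Pσv/(m₀V).

Here P is heat capacity times the warming rate, corrected for background and losses, and σ is the bare-core specific magnetization, roughly 50 A·m²/kg at this size. Divide the SI result by 1,000 for W/g. SLP inherits any relative error in σ, so verify that the same particles without citrate give F near one.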